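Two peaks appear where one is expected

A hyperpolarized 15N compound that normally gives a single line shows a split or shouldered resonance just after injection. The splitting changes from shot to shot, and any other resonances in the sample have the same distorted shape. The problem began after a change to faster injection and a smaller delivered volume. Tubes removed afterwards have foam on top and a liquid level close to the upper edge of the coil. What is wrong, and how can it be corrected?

Bubbles and an underfilled tube are almost certainly spoiling the field homogeneity. Foam and a meniscus near the coil distort every resonance alike, and differently on each shot.

1. Restore the volume so that liquid extends about 1 cm beyond both ends of the coil, typically 600 µL in a 5 mm tube. If sample is scarce, preload buffer.

2. Slow the injection, and stop before chase gas enters the liquid.

3. Degas the medium and allow 2 to 3 s for settling.

4. Shim beforehand on the same solvent at the final volume and depth.

Rehearse with plain buffer and watch the proton lineshape. Distortion that clears within seconds suggests bubbles or motion, while persistent distortion suggests fill height or shims. If fast injection is essential, use a pressure-rated tube with a few bar of back pressure.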